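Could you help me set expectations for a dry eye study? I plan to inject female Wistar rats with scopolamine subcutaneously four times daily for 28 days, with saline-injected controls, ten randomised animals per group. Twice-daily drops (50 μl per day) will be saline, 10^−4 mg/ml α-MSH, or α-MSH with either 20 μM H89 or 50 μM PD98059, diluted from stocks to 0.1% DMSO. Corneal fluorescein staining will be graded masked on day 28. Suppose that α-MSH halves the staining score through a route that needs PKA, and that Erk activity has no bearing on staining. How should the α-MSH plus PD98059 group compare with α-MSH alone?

The staining score reflects fluorescein retained by damaged corneal epithelium, so PD98059 drops could change it only by altering the delivery of α-MSH, the response to it, or the surface itself. The peptide starts at roughly 60 nM. Some may stick to the container, and most of each drop spills or drains within minutes, but these losses apply to both groups. The fraction reaching its receptors acts through PKA, which PD98059 does not appreciably inhibit. Any MEK inhibition lowers Erk activity, which by assumption has no bearing on staining.

The DMSO is another difference between the groups, and it could imitate blockade if it injured the epithelium or opposed the peptide. At 0.1%, however, it amounts to only 0.05 μl daily, at a concentration that cultured cells generally tolerate continuously. On the eye it is diluted and cleared between doses, even with reduced tear flow, so it will not build up over 28 days. Erasing the benefit would require it to double the treated score, which is implausible at this exposure.

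PD98059 is also poorly soluble in water, so some could precipitate on dilution. That would mainly lower the delivered inhibitor dose, leaving the prediction unchanged. The whole daily amount is under a microgram, making appreciable abrasion or peptide capture unlikely, although the drops should be checked for crystals. At grading, the dye should therefore meet similarly protected surfaces in both groups, and excess dye should clear similarly.

The α-MSH plus PD98059 group should look about the same as α-MSH alone, with both scoring roughly half as high as the saline-treated dry eye rats. If those rats averaged 8, for example, both groups should average near 4. The H89 group should move back towards 8, provided enough inhibitor reaches the tissue to block PKA.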